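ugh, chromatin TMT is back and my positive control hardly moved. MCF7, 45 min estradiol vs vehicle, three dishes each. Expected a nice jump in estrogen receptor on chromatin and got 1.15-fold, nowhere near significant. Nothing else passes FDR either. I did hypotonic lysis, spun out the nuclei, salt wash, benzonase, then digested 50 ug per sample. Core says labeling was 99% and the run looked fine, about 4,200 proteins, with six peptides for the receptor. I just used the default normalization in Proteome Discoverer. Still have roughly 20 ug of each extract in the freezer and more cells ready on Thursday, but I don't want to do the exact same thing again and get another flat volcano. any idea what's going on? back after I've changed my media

My first suspect is that the receptor was already activated in your controls, since you don't mention hormone starvation. Give the cells three days in phenol red-free medium with 5% charcoal-stripped serum, then 10 nM estradiol for 45 minutes. If they're in ordinary medium, switch now, even if Thursday slips.

Next is the fractionation. Unliganded receptor is already nuclear, so a mild wash can leave it behind, while 300 to 400 mM salt can strip activated receptor too. Try 150, 300 and 450 mM on a small batch and keep every fraction.

Third is TMT ratio compression, especially with MS2 quantification. Check the six peptides in spectra with under 30% isolation interference, and ask about SPS-MS3. Default normalization is unlikely to hide one protein's jump.

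Before growing more, blot 5 to 10 ug of each frozen extract for the receptor, with histone H3 as the loading control. A clear increase points to the measurement, and the remainder could go for targeted MS. A flat blot points to the cells or wash.

Next time, include spare wells for TFF1 or GREB1 qPCR at three hours, and only submit samples once the blot shows recruitment. If the cells respond but no wash separates the conditions, switch to formaldehyde crosslinking and RIME for receptor-associated proteins.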